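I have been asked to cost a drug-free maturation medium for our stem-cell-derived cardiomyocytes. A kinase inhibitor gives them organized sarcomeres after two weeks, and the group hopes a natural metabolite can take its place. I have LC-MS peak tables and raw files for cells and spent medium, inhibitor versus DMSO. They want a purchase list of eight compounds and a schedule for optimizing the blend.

No amount of blending will help if the active molecule isn't among the eight, so the list comes first. I could buy the biggest cellular increases, but many will be side effects of the inhibitor. I would also miss anything the cells have started exporting, which could drop in the pellet while staying too dilute to reach the medium table.

What I most need is a related inhibitor that doesn't mature the cells. I'll confirm that it fails and that it reaches its target, since a compound that never gets there is just another vehicle. The order can wait for a small targeted run.

I'll use a pilot expression time course to choose a harvest before sarcomeres organize, then collect cells and medium from baseline, DMSO, inhibitor and comparator together, about six replicates each. After removing medium ingredients and changes shared with DMSO, I'll keep significant rises and falls.

Next comes ANOVA with Tukey's test. My top tier is where the inhibitor differs from both controls and the comparator resembles DMSO. Other inhibitor–comparator differences go second, and shared responses go last, however large.

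Then I'll integrate every candidate in the raw medium files by mass and retention time, with no intensity threshold. A rise there earns promotion, even if the cellular level fell. Finding nothing disqualifies nothing.

I'll buy the exact leaders, because close relatives may be inactive, and use class representatives only further down. Each gets a dose series scored for sarcomeres and viability. Hits get checked against structural neighbors and breakdown products before blending begins.

The evidence for this ranking is thin, and many falls will just be consumption or reduced synthesis. Before calling anything secreted, I'd rule out leakage, measure its biosynthetic enzyme and trace labeled precursors, labeling each building block in case a large endogenous pool swamps one.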